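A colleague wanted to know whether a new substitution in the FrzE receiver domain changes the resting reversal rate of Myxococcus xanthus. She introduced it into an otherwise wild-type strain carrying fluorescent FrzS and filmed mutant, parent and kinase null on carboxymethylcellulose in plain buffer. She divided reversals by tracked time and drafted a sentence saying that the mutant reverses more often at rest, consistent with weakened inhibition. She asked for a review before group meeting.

Her comparison suits her question, and the ordinary reading holds.

Receiver mutants become misleading when the pathway is driven hard, either by a high dose of isoamyl alcohol or by a hyperactive FrzCD receptor. Loss of the brake can then nearly abolish reversals, apparently through excess signal, and an inhibitor gets mistaken for an activator. Her cells were in plain buffer with a normal receptor, so that strong drive is absent. She also has no collapse in switching to explain. A crossover search or a frzZ deletion is unnecessary for this claim.

She can finish with the routine steps.

1. Confirm that the strains were grown and mounted alike, and that each independent session included all three. Otherwise, a difference between days could pass for a difference between genotypes.

2. Keep cells imaged about every 15 seconds for at least 10 minutes, applying the same inclusion rules to every strain.

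3. Accept a direction change only when FrzS switches poles. Pilus-driven cells make stick-slip movements that resemble reversals, and counting these would inflate the low resting rate of the parent. The kinase null shows the floor of the assay.

4. Divide verified reversals by the time each cell was actually tracked. Retain moving cells that never reverse, since dropping them would bias the frequency upward.

5. Summarize each independent culture, and report the difference between mutant and parent with an uncertainty interval based on those cultures.

If the increase holds with verified events, her sentence can stand. More frequent reversals at rest are what weakening an inhibitory domain should produce. She should keep the words "at rest" and name the buffer in the figure legend, because that is the condition she measured. She can present the result without building another strain.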